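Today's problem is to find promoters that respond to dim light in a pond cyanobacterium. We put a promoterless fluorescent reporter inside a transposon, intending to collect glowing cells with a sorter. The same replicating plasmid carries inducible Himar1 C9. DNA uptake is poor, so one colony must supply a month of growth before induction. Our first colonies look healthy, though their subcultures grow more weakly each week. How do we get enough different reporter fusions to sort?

You might keep C9 because more jumping should mean more fusions. But the enzyme shares a cell with its substrate for a month, and promoters leak. Each premature jump risks wrecking the plasmid or an essential gene, and those losses multiply across generations. You can compensate for a slower enzyme with more cells only if you have a surviving culture.

So pick the strongest enzyme that lasts the month. Had we needed just a short expansion on a temperature-sensitive vector, we would have begun with C9. With these weakening cultures, we revert position 131 to glutamine, retain E137K, and regulate translation with a riboswitch as well as transcription with the promoter.

The precedent comes from Chlamydia, and even there, early jumping is only the inferred explanation. We therefore carry our new strain under selection for the whole month alongside empty vector. If it fades while strains with only the transposon or only the enzyme flourish, we step down to Q131R alone or wild type. Once it holds, we expand, induce, confirm diverse chromosomal insertions, and sort.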